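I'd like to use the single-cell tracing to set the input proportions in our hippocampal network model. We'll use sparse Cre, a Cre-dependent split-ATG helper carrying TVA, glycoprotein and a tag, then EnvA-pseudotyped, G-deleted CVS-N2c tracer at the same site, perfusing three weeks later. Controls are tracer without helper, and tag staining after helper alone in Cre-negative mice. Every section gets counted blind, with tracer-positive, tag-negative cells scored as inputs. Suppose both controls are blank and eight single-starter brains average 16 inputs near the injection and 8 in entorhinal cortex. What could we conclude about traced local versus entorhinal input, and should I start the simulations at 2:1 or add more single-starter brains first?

The helper enters many cells around the needle, most of them lacking Cre. The split start codon should strongly suppress their expression, but rare recombined genomes or residual translation could still supply a trace of TVA. When the EnvA tracer arrives at the same site, very little receptor is needed for entry, far less protein than tag staining needs for detection. The tracer then amplifies itself. Three weeks later, such a cell is bright, tag-negative and scored as an input, although no synapse was crossed.

Neither control reproduces that history. Tracer alone rules out appreciable TVA-independent entry, but offers no leaked receptor. Helper alone rules out visible tag leakage, but never challenges the cells with virus. Both could be blank while direct infection occurs. Counting every section blind removes section sampling and observer bias, yet cannot distinguish these cells from true inputs.

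The error would also be uneven. Both viruses are concentrated near the injection, so false inputs would be mainly local. Entorhinal cells would need to take up both through their axons, or receive tracer from an unrecognized starter with enough glycoprotein, which is less likely. If eight of the sixteen local cells were directly infected, the traced ratio would be 1:1. That is only an illustration, and the construct may be tight, but more single-starter brains would simply estimate the same potentially biased mean more precisely.

The counts therefore support entorhinal input, while leaving the local excess unestablished. The next animals should be a few Cre-negative mice given both helper and tracer, with the same lots, doses, intervals and counting. If these are essentially blank, start the simulations at 2:1, understood as a ratio of traced cells rather than synaptic strengths. If they show a small, consistent background, subtract it by region and carry its uncertainty into the model. If the background approaches the local count, lower the helper dose and repeat the tracing. Run that control before fixing the ratio or adding single-starter brains.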